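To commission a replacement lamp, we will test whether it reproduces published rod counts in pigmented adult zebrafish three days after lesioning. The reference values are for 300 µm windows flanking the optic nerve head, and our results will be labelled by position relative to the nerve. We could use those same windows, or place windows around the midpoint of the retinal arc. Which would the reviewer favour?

Sampling on either side of a landmark makes me ask whether it is being passed off as the middle. When it lies to one side, effects near the centre can be attributed to the wrong half. The ventrally placed zebrafish nerve can make a mainly ventral rod lesion appear dorsal in just this way.

However, that mistake arises only when the samples are taken to represent halves, and this proposal makes no such claim. It asks whether two lamps give similar counts at the same sites, and names those sites accurately. Moving the windows would confound a change of lamp with a change of location.

Take the first option, and report the 300 µm windows as dorsal and ventral to the nerve, as proposed.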